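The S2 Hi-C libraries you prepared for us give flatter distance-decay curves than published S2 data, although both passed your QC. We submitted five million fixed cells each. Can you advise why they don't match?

My first suspect is a processing or protocol difference from the published study, though I can't confirm that without the curves and QC reports. Five million cells is a standard input. Run the published raw reads and yours through one pipeline, with identical filters and masks, then compare slopes per arm above 10–20 kb. Retained unligated fragments or different scaling can make curves look mismatched.

If the gap remains mainly at long distances, suspect random ligation from damaged nuclei, dying cells or weak fixation, which can get through routine QC. A higher fraction of contacts between chromosomes, especially between mitochondrial and nuclear DNA, would support this. The remedy is a new in situ preparation from log-phase cells above 95% viability, fixed for ten minutes in fresh 1–2% formaldehyde without serum. Match the published enzyme and crosslinkers, as both affect decay.

If background is comparable, the cells may really differ. S2 stocks vary in karyotype, and cell cycle distribution and homolog pairing also affect these curves. Compare copy-number profiles from the existing reads, and check DNA content by flow cytometry.

If both libraries agree and show low background and clear domains, they should be suitable for comparisons within your experiment. Hold off on remaking them until after the reanalysis, and check any replacement with a few million read pairs first.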